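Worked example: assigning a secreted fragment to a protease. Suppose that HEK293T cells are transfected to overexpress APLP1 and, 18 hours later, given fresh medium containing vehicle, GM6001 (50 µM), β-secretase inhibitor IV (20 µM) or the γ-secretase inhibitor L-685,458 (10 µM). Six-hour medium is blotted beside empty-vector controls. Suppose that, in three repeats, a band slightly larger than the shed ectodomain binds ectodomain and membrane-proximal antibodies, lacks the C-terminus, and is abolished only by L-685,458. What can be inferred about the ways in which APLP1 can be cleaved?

Sheddases cut outside the membrane, whereas γ-secretase cuts within it, usually after shedding. A secreted fragment that retains the ectodomain and membrane-proximal region, runs slightly larger and lacks the C-terminus fits an intramembrane cut in unshed protein. Its loss with L-685,458 implicates γ-secretase, and its persistence with the other inhibitors argues against a need for metalloproteases or β-secretase.

Might overexpression favour this route by saturating the sheddases? It could raise the route's share, which would matter for a claim about normal abundance, but the enzyme must still be able to accept the substrate. We can therefore infer that, besides undergoing conventional shedding, APLP1 can be cleaved directly by γ-secretase in these cells, without prior ectodomain removal.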